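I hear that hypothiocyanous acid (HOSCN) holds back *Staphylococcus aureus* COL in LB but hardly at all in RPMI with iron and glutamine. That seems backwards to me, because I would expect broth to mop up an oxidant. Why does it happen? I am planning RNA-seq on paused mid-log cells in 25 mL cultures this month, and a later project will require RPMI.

The cause is not known, although the difference is real. Expect a pause of one to two hours at about 135–250 µM in LB, and no notable pause at 250 µM in RPMI. RPMI might remove HOSCN faster, or cells grown in it might withstand more. Growth curves cannot separate these possibilities, so they do not establish resistance.

Before the later project, give density-matched cultures in both media 0, 176 and 250 µM from a single fresh batch. A lack of stalling in both calls for checking the stock. When only LB stalls, track HOSCN for 30 minutes in each medium without cells, reading against medium blanks. Faster loss in RPMI means you should dose by measured exposure. Similar loss means you should next compare washed cells in a common buffer.

This month's work need not wait for an explanation. Grow the cultures in LB to an OD540 of 0.5, add 176 µM HOSCN alongside buffer controls, and harvest at 30 minutes.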